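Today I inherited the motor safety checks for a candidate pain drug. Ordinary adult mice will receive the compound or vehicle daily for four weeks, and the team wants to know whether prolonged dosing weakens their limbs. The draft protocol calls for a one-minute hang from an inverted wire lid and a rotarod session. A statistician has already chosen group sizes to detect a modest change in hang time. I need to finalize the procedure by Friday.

The power calculation covers seconds on a lid, and those may barely change even if the drug causes considerable weakness. A mouse can stop moving, use its hind feet as hooks and curl its tail around the wire. We could end up calling the compound harmless because the animals found an easier way to hang. A good rotarod score would not exclude impairment either.

Here is what I'll do.

1. I'll record the lid test with paws and tail visible, scoring time in motion, hind foot hooking and tail wrapping alongside latency.
2. I'll compare the first treated and vehicle animals. Different ways of holding on, or most mice lasting the minute, will mean we need a harder task. If the schedule allows no early look, I'll book both tasks. If treated mice already fall early, the lid may suffice.
3. I'll secure a metal rod, 3 mm across and about 90 cm long, between two posts roughly 60 cm over padding. It is too narrow to walk on, so getting anywhere means hauling up the hindquarters and moving along underneath.
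4. I'll let each mouse grasp it, release the animal and time the fall, up to 60 seconds, for three trials. I'll note whether it brings up its hind paws, travels and reaches a post. Arrival counts as success, or my fastest escapers would look weakest.
5. I'll examine the trials individually, because vehicle mice may improve while treated mice do not. I'll use Welch's test for unequal variances, or treat successes as censored if there are many.
6. I'll verify that most vehicle mice manage after practice and that the times fit the footage. Foot slips on a beam will be my cross-check.

Those checks matter because the compensation was described qualitatively in one mutant line, and drug effects may differ. I'll report any rod deficit as motor impairment, since coordination and trunk control also contribute. If all we obtain is similar lid times, I'll write that compensation or the cutoff could conceal weakness and that strength is unresolved.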